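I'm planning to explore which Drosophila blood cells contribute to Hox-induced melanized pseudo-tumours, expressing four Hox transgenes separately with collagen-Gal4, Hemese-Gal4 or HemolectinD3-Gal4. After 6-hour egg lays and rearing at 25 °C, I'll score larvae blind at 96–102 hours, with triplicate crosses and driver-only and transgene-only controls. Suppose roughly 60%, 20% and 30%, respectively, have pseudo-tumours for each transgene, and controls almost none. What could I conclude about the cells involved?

The obvious reading is that the cells reached by collagen-Gal4 contribute most, with the Hemolectin and Hemese populations contributing less. The patterns make this tempting. Collagen-Gal4 is active in circulating haemocytes and the lymph gland, HemolectinD3-Gal4 marks differentiating and mature haemocytes, including those of the lymph gland cortex, and Hemese-Gal4 reaches most circulating haemocytes but little of the lymph gland.

However, that reading requires the drivers to deliver comparable Hox doses, and nothing here establishes that they do. Gal4 lines commonly differ severalfold in strength and also differ in onset. Since you score whether a larva has crossed the threshold for a visible mass, such differences could readily turn 20% into 60% in the very same cells. Finding the same order with all four transgenes does not help, because each inherits the same driver differences. Blind scoring, replication and your controls establish that the phenotype is real, but they do not separate dose from cell identity.

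Collagen-Gal4 is also strongly expressed in the fat body. Hox expression there could disturb the tissue or its signalling and provoke haemocytes to encapsulate and melanize it, so the extra pseudo-tumours need not reflect an additional blood cell population at all.

To separate these explanations, measure per-cell output from each driver with the same UAS reporter or Hox staining, and compare frequencies at similar expression levels. Add a fat-body driver without haemocyte activity, and stain the masses for plasmatocyte, lamellocyte and crystal cell markers, since cells that form a mass need not be those expressing the transgene.

What holds is the narrower conclusion. Each Hox gene induces pseudo-tumours with all three drivers, which supports expression in their shared haemocytes, largely plasmatocytes, being sufficient. The 60%, 20% and 30% frequencies cannot tell you which blood cell population contributes most.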